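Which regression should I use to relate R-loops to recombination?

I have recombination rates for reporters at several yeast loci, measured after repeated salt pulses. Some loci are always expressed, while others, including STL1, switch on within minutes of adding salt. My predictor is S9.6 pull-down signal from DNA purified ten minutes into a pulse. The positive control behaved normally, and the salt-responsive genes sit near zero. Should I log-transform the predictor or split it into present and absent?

Best answer: Either fit could wrongly treat your salt-responsive genes as lacking R-loops. Hybrids at freshly activated genes can go undetected in purified DNA despite a good positive control, probably because they don't survive preparation. Remeasure the predictor by R-ChIP first. Crosslink cells expressing tagged RNase H1 with formaldehyde during the pulse, shear the chromatin, pull down the tag and quantify each locus. Look for salt-dependent enrichment above intergenic DNA and salt-treated empty-vector cells. This indirect readout has no established advantage for salt induction, so see whether the two assays rank your loci differently.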